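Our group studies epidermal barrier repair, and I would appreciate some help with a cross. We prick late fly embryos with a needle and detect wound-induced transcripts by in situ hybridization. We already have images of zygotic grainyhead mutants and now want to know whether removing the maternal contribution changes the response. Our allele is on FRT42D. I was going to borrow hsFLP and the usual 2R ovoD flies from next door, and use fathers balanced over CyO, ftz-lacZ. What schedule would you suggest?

Germ cells with one copy of ubi-GFP deposit fluorescent protein in all their eggs, so eggs from clones that have lost it can be recognized alive. You will need this because your neighbors' ovoD chromosome is lethal over grh, presumably from an insertion in the gene.

1. Build hsFLP; FRT42D grh/CyO and cross virgins to FRT42D ubi-GFP males.
2. Give the larvae two heat shocks a day apart, each lasting one to two hours at 37°C.
3. Cage the non-balancer virgins with GFP-free males. Include unshocked mothers, whose eggs should essentially all fluoresce.
4. Move young GFP-negative embryos to a fresh plate, then age and wound them. Expect a small minority, and divide your target by the pilot's negative fraction and by the fraction reaching wounding age to get the number to sort.

Absent lacZ will not prove that an embryo is a zygotic null, because ftz-lacZ can escape detection without maternal grh. Find a marker that appears in half the sorted embryos at your stage, or describe them as maternal mutants of undetermined zygotic genotype.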